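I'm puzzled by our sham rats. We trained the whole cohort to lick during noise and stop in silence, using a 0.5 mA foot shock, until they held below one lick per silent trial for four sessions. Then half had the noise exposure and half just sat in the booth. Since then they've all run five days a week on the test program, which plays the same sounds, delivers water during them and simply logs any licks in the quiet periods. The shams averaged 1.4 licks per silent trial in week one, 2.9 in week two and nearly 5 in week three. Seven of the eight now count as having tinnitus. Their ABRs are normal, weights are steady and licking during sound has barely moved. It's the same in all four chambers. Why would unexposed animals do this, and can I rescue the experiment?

Your shams are almost certainly extinguishing. The test program only logs licks in silence, so five days a week they learn that the shock has gone. A steady climb across all chambers, with normal hearing, weight and drinking, fits that well. Confirm that the shock is off in the program, then restore it. Suppression should return within a few sessions.

You can probably rescue the cohort, but these three weeks cannot support tinnitus labels based on your original cutoff, because the exposed rats have been extinguishing too. Compare the groups' earliest sessions and their rates of increase, since faster extinction in exposed rats may still be informative.

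Retrain both groups on the same limited schedule until the shams meet criterion, then keep it unchanged throughout daily testing. Don't force exposed rats to criterion, since their extra licking may be your signal. Use the lowest one-second shock that breaks spout contact, on at most half of silent licks and never in the first two seconds of silence. Cap it at two shocks per preceding sound band and ten per session. This can hold shams steady for weeks while tinnitus-like licking persists. Check that shams stay flat, set your cutoff from their concurrent scores, and look for rats that consistently exceed it through weeks five to seven.

Retraining after exposure may still teach some rats to treat tinnitus as silence, so a negative result will be inconclusive. If the groups don't separate, use a fresh cohort kept on this schedule from final training onward. If testing must be shock-free, use only two or three widely spaced sessions, judged against time-matched shams.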